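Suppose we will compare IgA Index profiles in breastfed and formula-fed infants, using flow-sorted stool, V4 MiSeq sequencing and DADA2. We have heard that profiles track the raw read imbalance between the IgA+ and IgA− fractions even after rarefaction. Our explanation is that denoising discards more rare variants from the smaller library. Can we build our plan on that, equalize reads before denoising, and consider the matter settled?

Start from index = −log(pos/neg) / log(pos × neg), where pos and neg are a taxon's relative abundances. Rarefaction preserves expected proportions, so earlier distortions pass through it.

Now assume that each fraction's log abundance is distorted in proportion to its log depth. Subtraction then leaves a term proportional to d = log2(raw IgA+ reads / raw IgA− reads).

The association is real, but that assumption and your mechanism are unproven. Scarce DNA might instead bring both fewer reads and more contaminants, which equalizing would leave behind. Therefore record d, test it, and model it alongside batch. Since adjustment has no demonstrated accuracy benefit, present fits including and excluding d.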